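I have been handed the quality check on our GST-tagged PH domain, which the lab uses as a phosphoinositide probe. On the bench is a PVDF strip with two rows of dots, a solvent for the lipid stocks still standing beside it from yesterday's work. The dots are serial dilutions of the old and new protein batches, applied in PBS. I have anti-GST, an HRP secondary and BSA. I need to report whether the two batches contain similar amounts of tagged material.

The dots on this strip are protein, and the only thing that has to bind them is an antibody. That makes this a plain dot blot, whatever the PH domain does in other experiments.

I would think harder about blocking if the dots were lipids and the domain were in solution. Blocking ahead of the probe can then cost signal, perhaps because BSA hides the small head groups, and I would put the dry strip into probe and blocker together. Here no head group needs to be reached, so I will block first as usual.

I will rewet the PVDF if it has dried, block for an hour in fresh 3% BSA in PBS with 0.1% Tween 20, and apply anti-GST and secondary for an hour each, washing after both. Then I will compare the rows in one unsaturated exposure, using dilutions where signal tracks the amount loaded. My report will cover tagged material only, since dots cannot distinguish intact fusion from free GST or show that the domain is active.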